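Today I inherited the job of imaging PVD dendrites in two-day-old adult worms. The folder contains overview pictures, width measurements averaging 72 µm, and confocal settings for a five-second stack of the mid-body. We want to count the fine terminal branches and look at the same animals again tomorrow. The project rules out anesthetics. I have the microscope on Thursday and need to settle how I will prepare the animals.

Fine branches will only join up across slices if the body stays within a micron or two. Pluronic gel is tempting, but an uncompressed adult would crawl about 120 µm during my stack. My instinct would be a cautious squeeze with 40 µm spacers, yet that leaves roughly 24 µm. Getting to 1–2 µm requires substantial friction against the glass, which means flattening the worm to half its thickness or a little less.

With 30 µm beads, my compression is 1 − 30/72, or 0.58. That fits the 0.5–0.6 target, whereas 15 µm beads would burst them. I still need the gel, since the same gap in buffer allows around ten microns of movement.

1. I will dissolve Pluronic F127 at 30% w/v in cold water, mix in uniform 30 µm polystyrene beads, and hold it at 4°C.
2. I will pick worms into 10 µL of buffer, using about ten for practice and one per slide when identity matters.
3. I will dispense cold suspension around the drop and onto the coverslip, allowing two minutes to finish because it gels near 12°C.
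4. I will lower the coverslip gel side down and press out the buffer until the glass sits evenly on a single bead layer.
5. I will let it set near 25°C and finish imaging within ten minutes, which adults tolerate well.
6. I will lift the glass, dissolve the gel with buffer, and pipette the animals onto plates.

Not every lab gets the same immobilization, so before cropping I will follow the vulva in several worms at five-second intervals. If it shifts tens of microns, I will suspect the gap. Smaller internal shifts may need registration. Subtle neuronal effects remain untested, so tomorrow I will compare branching and movement with previously unmounted siblings.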